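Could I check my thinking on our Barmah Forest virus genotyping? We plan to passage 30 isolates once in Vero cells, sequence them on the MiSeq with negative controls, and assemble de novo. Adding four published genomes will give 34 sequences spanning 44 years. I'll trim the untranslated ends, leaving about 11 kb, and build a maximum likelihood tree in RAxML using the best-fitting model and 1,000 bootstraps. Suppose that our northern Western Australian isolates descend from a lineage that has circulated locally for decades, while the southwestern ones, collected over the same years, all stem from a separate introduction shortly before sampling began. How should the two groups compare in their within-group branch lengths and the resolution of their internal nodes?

The northern group should have longer within-group branches and better-resolved internal nodes. Decades of local circulation give sublineages time to separate and acquire their own shared substitutions, which are what bootstrap support rests on. The southwestern isolates start from a recent founder, so they should form a tight cluster with short branches and several poorly supported splits. At a rough alphavirus rate of a few substitutions per genome per year, lineages separated for decades will differ at dozens of sites or more, whereas splits only months apart may be marked by one change or none.

Recombination could upset this, because a single tree assumes that the whole 11 kb shares one history, and a mosaic genome can distort branch lengths and weaken support. To erase the contrast, though, divergent lineages would have to coinfect hosts and leave recombinants in enough of your samples to reshape a whole group. Successful recombinants are uncommon in alphaviruses, and exchange among nearly identical southwestern viruses would barely alter their sequences. An occasional northern recombinant might blur a few nodes, but would leave that group's accumulated diversity intact.

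The expected contrast therefore holds. Look for a deeper, more structured northern group and a shallow southwestern clade that may be strongly supported as a whole but is poorly resolved inside, especially near its base, with later isolates sitting somewhat farther from the founder.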